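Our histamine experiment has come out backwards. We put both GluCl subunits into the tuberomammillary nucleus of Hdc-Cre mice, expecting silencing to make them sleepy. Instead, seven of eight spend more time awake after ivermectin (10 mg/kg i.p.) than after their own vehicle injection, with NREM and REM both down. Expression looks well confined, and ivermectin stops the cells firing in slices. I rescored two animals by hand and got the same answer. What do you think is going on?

I'd suspect ivermectin itself. At 10 mg/kg i.p. it can increase waking and reduce NREM and REM without GluCl, so your vehicle comparison supports no conclusion about histamine cells. Give the same dose to Hdc-Cre littermates expressing only the beta subunit, counterbalanced against vehicle with two weeks of washout, to see whether your effect exceeds the drug's.

- Repeat in both groups at 5 mg/kg, first checking that it spares control sleep, and test the group by treatment interaction. The window appears narrow, and 2.5 may do nothing.
- Check suppression in vivo, since slices don't establish it, and plot sleep hourly for four days, since silencing develops slowly and early arousal could hide later sleepiness.
- If waking exceeds that in controls and tracks confirmed silencing, test it independently with optogenetic inhibition or hM4Di.

Time the next dose so that silencing covers the dark phase, when histamine cells are most active and extra sleep is easiest to see.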